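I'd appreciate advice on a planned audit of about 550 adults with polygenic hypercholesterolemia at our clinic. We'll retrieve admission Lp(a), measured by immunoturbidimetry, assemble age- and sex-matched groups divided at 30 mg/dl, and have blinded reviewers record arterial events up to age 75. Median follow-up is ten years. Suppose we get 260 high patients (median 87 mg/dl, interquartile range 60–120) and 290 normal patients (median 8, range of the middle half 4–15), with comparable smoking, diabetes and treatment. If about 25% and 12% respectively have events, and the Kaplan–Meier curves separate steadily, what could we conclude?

An Lp(a) particle leaves the liver at a largely inherited rate and circulates for days, little affected by meals. After venepuncture it waits in serum, passes through a centrifuge and meets the assay antibody. Ordinary waits and refrigeration leave it readily measurable. Prolonged freezing can lower readings, but retrieving results measured at admission avoids that exposure.

The particle might, however, have been sampled at an unrepresentative moment, because inflammation or a recent infarction can shift its concentration, and statins can raise it modestly. Such changes are usually tens of percent. The middle half of the high group would need to fall by at least half to cross 30 mg/dl, and that of the normal group would need to double or more. Few patients should therefore be misplaced.

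The antibody also encounters apo(a) chains with differing numbers of kringle repeats, which can bias immunoturbidimetry. This matters near the cutoff, but cannot plausibly produce medians of 87 and 8 mg/dl. Any resulting misclassification would tend to weaken the association.

The supposed results would support the conclusion that high Lp(a) is associated with about twice the risk of arterial events in these patients. Roughly 65 versus 35 events give a crude risk ratio of 2.1, with an approximate 95% interval of 1.4 to 3.0, and an absolute difference of 13 percentage points. Steadily separating curves fit a persistent excess risk that age, sex, smoking, diabetes and treatment are unlikely to explain. The audit would support Lp(a) as a risk marker, although it would not establish the benefit of lowering it.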